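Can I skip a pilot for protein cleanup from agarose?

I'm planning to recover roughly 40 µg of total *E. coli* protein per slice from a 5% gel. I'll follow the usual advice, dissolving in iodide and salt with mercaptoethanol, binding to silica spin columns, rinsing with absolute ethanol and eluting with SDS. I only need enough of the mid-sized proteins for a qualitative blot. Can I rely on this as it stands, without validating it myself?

Get the mercaptoethanol into the buffer, at 1% (v/v), before you heat the slice. With that in place, yes, you can go ahead for this purpose. Your sample is the kind for which the benefit is established. Leaving the thiol out gives poor recovery despite a nearly empty flow-through, probably because protein stays on the silica. Don't count on making up for a forgotten addition at the elution stage.

For 50 µL of gel, use 500 µL of 7.5 M NaI and 200 µL of 3.75 M NaCl. That gives 5 M and 1 M, and leaves your agarose well below the 0.8% above which yield drops. Stick to absolute ethanol, since water or 70% ethanol can wash protein away. Elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0, because plain Tris works poorly after ethanol.

The procedure as a whole returns roughly 70–85% of individual proteins at loads like yours. Small proteins fare worse and columns vary, so an exact yield would need measuring. For a qualitative blot of mid-sized proteins, skip the pilot and run your samples.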